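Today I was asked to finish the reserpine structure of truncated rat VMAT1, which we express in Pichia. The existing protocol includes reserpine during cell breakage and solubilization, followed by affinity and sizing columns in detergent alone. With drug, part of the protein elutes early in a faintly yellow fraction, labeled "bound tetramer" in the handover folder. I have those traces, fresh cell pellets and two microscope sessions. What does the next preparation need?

Above all, it needs reserpine after the columns. The drug's near-irreversible reputation comes from energized membranes, and I cannot assume that it binds in lysate and stays through purification. A proton gradient accelerates binding, but purified protein can still load without one. I will try 100 µM, in molar excess, for two hours on ice. One subsequent drug-free sizing run should be tolerable.

Neither word on that label is established. An early peak says nothing certain about the pocket, and the color makes me suspect a host complex such as cytochrome c oxidase. I will run a gel and search mass spectra against Pichia proteins.

A uniform complex could help alignment. In that case I will keep early dosing to obtain it, test the association by colocalization and co-immunoprecipitation, and look for distortion against partner-free structures.

The evidence is narrow and labs differ, so my two sessions will compare samples with and without late reserpine. The early-only model starts empty and lumen-facing, and gets a ligand only if the density warrants one.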